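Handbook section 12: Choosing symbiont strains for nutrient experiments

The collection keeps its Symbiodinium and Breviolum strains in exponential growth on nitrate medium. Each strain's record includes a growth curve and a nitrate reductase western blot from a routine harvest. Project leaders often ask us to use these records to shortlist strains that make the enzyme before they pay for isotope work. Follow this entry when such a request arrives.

Never exclude a strain because its routine blot is blank. Cells growing steadily on ample nitrate often show little or no nitrate reductase (NR), so a shortlist based on those records could discard capable strains. Base it on cells that have been starved and resupplied.

1. Start at least three exponential cultures per strain and save a replete sample from each. This links the new results to the existing record.
2. Transfer the cells to nitrogen-free medium for four days, then sample the baseline. Depletion sets up the strong response to nitrate and must not be skipped.
3. Divide each culture among 500 μM nitrate, 500 μM ammonium and nitrogen-free medium. The last two show whether a rise is specific to nitrate. Keep ammonium out of the first, since an equal mixture can almost erase induction.
4. Provide about 150 μmol photons/m²/s, because the response is weaker in darkness.
5. Collect at three and six hours and process immediately. The protein can disappear within hours once nitrate is removed.
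6. Include purified plant NR and a known induced extract on each gel. A blank standard points to the blot. A good standard with blank induced lanes points to induction, extraction or antibody recognition.
7. Subtract background and divide the band near 110 kDa by cytochrome f near 32 kDa to correct for loading. Establish identity by peptide competition or mass spectrometry. Do not substitute transcript measurements, which often stay flat as the protein changes.
8. Shortlist strains that rise reproducibly above their own baseline. Mark the others as unresolved and vary their depletion and harvest times, because this schedule rests on very few strains.

Report the outcome as "NR protein detected after induction". Antibodies also bind inactive enzyme, so leave any ranking of assimilation to the isotope work.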